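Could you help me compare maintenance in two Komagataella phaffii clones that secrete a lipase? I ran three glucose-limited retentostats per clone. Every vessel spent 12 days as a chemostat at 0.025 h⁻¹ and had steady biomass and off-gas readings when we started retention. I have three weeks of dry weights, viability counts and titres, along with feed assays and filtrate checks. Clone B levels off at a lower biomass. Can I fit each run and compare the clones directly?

Yes. The thing to check first is time spent in the slow chemostat. A longer stay can raise maintenance and lower viability during retention, even after steady state, so unequal stays can look like a clone difference. All your vessels had 0.025 × 288 = 7.2 volume changes. That phase was both limited and matched, so the ordinary comparison applies.

1. Multiply dry weight by the viable fraction, since the filter retains dead cells too.
2. Fit each biomass curve using qS = μ/YXS + mS + qP/YPS, allowing for death. Here qS and qP are glucose uptake and lipase production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are the maximum biomass and product yields.
3. Use the assayed feed concentrations, and confirm from your filtrate checks that cells were retained.
4. Compare the three mS estimates per clone, and report the difference with its confidence interval.

If B has clearly higher maintenance, report that as a difference between the clones under these conditions.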